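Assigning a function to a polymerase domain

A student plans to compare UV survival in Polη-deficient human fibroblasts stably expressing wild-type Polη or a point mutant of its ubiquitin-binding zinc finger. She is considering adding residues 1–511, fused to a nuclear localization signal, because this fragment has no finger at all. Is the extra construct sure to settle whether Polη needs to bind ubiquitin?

No, although she should include it. The point mutant can reach chromatin poorly and protect much less than the fragment, so used alone it can conceal substantial rescue without the finger. Yet the fragment lacks other sequences too, and might escape a requirement that the intact protein really has.

She should test both, with matched expression and localization signals, and measure chromatin association by fractionation. If only the fragment rescues, she should report a construct-dependent requirement and try another substitution or a deletion of the finger alone.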